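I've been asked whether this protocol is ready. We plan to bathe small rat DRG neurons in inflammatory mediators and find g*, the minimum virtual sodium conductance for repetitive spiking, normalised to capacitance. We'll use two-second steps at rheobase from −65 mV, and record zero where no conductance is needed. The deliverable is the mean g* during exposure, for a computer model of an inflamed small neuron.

These cells begin close to where the treatment will leave them, which catches my eye. A short journey makes a small difference, and differences that small disappear into noise. That is why small neurons are poor for testing whether a drug prevents the fall in g*, and why somata above 30 µm, with up to four times the shift, suit that job.

But the harm requires a conclusion that rests on the change. Our modeller wants only the final value. The cells may well move very little, and their g* during exposure is the right number however far they travelled to reach it.

I'll approve it as written: small cells, rheobase rechecked as conductance rises, more than three spikes as the criterion, and zeros included in the mean.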